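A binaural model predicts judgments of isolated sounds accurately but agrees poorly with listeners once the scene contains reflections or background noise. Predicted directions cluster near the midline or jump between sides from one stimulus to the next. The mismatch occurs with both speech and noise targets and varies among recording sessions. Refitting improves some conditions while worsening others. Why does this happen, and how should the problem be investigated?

My best bet is that the model averages corrupted cues, while listeners favor onsets and moments of high interaural coherence. Diffuse sound pulls averages toward the midline, competing correlation peaks or comb-filter level differences cause side flips, and refitting merely trades one error for another.

The session dependence could also reflect channel gain, timing or placement changes, so check that first by comparing a frontal reference across sessions and correcting any offsets.

Then add a single synthetic reflection and, separately, uncorrelated noise to a clean recording, and inspect each band's cross-correlation over time. Failure here implicates the model. For reflected broadband noise, level differences should pull little when they alternate across frequency. Try onset weighting, including each band's ongoing envelope rises, when timing tends to favor the direct sound. Listeners may exploit these, so check whether predictions improve. Also try keeping only frames with coherence above about 0.95, tuning that threshold and validating on held-out sessions.

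If flips persist, compare trial-level response distributions, since listeners may also flip and their averages would hide it.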